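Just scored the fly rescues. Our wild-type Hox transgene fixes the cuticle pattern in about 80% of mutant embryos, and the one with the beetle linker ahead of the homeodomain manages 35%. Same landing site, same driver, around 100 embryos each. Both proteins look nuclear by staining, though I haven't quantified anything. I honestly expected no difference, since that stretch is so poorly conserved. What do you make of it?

The beetle linker probably does work less well. That gap is far beyond sampling noise, though I'd want it repeated in independent crosses, scored blind. I'd consider these explanations, in order:

1. There is less protein. A shared landing site and driver don't guarantee equal stability, and a twofold difference is easy to miss by eye. If levels are low, see whether a second copy restores rescue.
2. The spacing has changed. In many Hox proteins, this linker positions the Exd-binding motif relative to the homeodomain, so length can matter despite poor conservation. If the lengths differ, try the beetle linker adjusted to fly length.
3. You removed a short functional element, such as a phosphorylation site or residues beside the homeodomain that help select DNA sites. Align the region across drosophilids and restore any conserved patch. If the swap lengthened or shortened the basic cluster that starts the homeodomain, restore the exact fly cluster too, since that could affect DNA binding.

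Start by quantifying nuclear staining in stage-matched embryos processed together, using an antibody whose epitope lies outside the swap. Meanwhile, rescore your existing cuticles by feature and severity. Uniformly weaker rescue would fit reduced dose or activity, whereas losing one feature hints at particular targets, although it could just be the most dose-sensitive one.

If levels match and nothing stands out in the alignment, make two half swaps and a scrambled fly linker of native length. I'd hold off on claiming evolutionary divergence, since the beetle linker may work perfectly in its own protein.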